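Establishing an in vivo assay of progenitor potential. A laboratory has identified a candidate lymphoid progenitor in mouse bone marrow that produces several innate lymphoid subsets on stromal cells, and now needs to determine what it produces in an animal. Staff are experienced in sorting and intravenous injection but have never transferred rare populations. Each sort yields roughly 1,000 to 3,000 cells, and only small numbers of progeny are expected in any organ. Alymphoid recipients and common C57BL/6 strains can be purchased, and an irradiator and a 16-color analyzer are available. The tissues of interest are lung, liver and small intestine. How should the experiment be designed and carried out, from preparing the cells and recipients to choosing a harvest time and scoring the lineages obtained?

Transfer congenically marked progenitors into sublethally irradiated Rag2-/- Il2rg-/- mice and analyze them at about five weeks. The marker is essential because progeny will be few, and even these hosts can retain immature ILC-like cells in the lung, some GATA3-high. Not every colony shows this background, so check yours in the PBS controls.

1. Use CD45.1 donors and sex-matched CD45.2 recipients, aged 6 to 10 weeks, on a B6 background. Give 2 to 4 Gy, 4 to 24 hours before transfer.

2. Deplete lineage-positive marrow magnetically, then sort through a 100 micron nozzle into cold medium with serum in low-binding tubes. Check purity, since a few stem cells can distort the result.

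3. Inject 1,000 to 2,000 cells intravenously in 100 to 150 microliters of PBS, promptly and with at most one spin. An insulin syringe minimizes losses. Rehearse with common lymphoid progenitors first.

4. Accumulate at least five recipients across three sorts. Include irradiated, PBS-injected controls and mice given equal numbers of common lymphoid progenitors.

5. Harvest at five to six weeks, adding a two to three week point if output may be transient. Perfuse and digest lung, enrich liver leukocytes on Percoll, and digest intestinal lamina propria after removing Peyer's patches and epithelium. Take spleen to assess B, T and myeloid output.

6. Gate live CD45.1+ CD45.2- cells, with CD3, CD19 and myeloid exclusion, leaving CD11b out of the dump to retain NK cells. Among NK1.1+ NKp46+ RORgt- cells, score Eomes+ CD49a- as NK cells and Eomes- CD49a+ as ILC1s. Score ILC2s as GATA3-high with ST2 or KLRG1, and ILC3s as CD127+ RORgt+.

7. Acquire each entire sample and report absolute counts per mouse, setting gates on normal B6 tissue and detection limits on the PBS controls.

If recovery is too low, pool more donors per recipient. Co-transferring CD45.1/CD45.2 reference progenitors helps distinguish lineage bias from variable engraftment. Multiple lineages demonstrate the potential of the population, so claiming multipotency still requires single-cell cultures or barcoding.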